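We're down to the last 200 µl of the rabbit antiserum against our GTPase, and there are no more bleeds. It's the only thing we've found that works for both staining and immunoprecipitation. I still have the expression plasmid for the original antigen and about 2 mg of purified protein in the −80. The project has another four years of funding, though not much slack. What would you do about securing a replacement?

I'd immunise two new rabbits now with your existing antigen. It has already produced the antibody you need, and a commercial polyclonal is the cheapest good bet, typically taking about three months and costing one to two thousand dollars.

1. Protect what's left. Freeze 5 to 10 µl aliquots at −80 °C and reserve about 50 µl for comparing replacements.

2. Check the protein on a gel and confirm that it stays soluble after thawing. About 200 µg to prime and three 100 µg boosts per rabbit will use 1 mg. Make another batch from the plasmid for extra boosts and purification, removing any large tag if possible.

3. Screen pre-immune sera by staining your cells, and choose rabbits with low background. Copy the original immunisation protocol if you have it.

4. Test each rabbit's bleeds by staining and immunoprecipitation alongside the old serum, since ELISA titre predicts neither well. Include knockout or knockdown cells and check the closest GTPase relatives. Ask the company to keep the animals until you've finished testing.

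5. Take production and terminal bleeds from any good responder. Expect 50 ml or more of serum per rabbit, ample for four years. Keep bleeds separate and split them between two freezers.

6. If background is high, affinity purify a portion against the antigen, neutralising promptly after acid elution. Adsorb against related GTPases if they cross-react.

While you wait, ask anyone who was ever sent the serum whether they still have some, and request trial samples of any new knockout-validated commercial antibodies.

If both rabbits fail, I'd knock a small tag into the endogenous gene, provided you work mainly in cell lines. Use the N terminus if the GTPase is C-terminally prenylated, or the C terminus for an Arf, and check function. A recombinant monoclonal or nanobody gives a permanent supply, but costs several times more and may not do both jobs, so I'd only pay for that if tagging is unsuitable.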